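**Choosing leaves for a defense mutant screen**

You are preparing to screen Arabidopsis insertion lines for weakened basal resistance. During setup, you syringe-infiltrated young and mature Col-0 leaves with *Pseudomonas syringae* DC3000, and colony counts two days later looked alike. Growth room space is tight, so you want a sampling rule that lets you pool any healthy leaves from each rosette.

**Action:** Keep leaf age fixed until you have repeated the comparison with an existing coronatine-deficient (cor−) mutant beside its wild-type parent.

**Reason:** DC3000 can reach equal numbers in leaves of unequal resistance, probably because its coronatine dampens salicylic acid defenses. This happens inside the leaf, so infiltration does not avoid it. Pooling could mix tissues that differ in the very trait you are screening.

**Procedure:** Use young, still-dividing leaves and full-sized, nonsenescent leaves on the same plants. Infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂ and confirm matching day-zero counts. At 48 hours, plate eight samples per age and strain, each containing four discs from separate leaves. Run three independent experiments. For each strain, calculate young minus mature mean log₁₀ CFU/cm² with a confidence interval, then test the age × strain interaction.

**Decision:** A positive difference with cor− alone means mature leaves have resistance that the wild type overcomes. In that case, screen one age or analyze ages separately. Findings vary between labs, so let your own test set the rule.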